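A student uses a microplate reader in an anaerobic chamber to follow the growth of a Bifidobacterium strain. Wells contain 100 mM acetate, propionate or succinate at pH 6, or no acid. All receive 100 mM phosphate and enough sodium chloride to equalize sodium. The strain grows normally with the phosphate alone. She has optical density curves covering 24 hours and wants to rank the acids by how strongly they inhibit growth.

**Question 1. Can she rank the acids from these curves?**

She can rank them only in this particular mixture. A buffer that is harmless alone can greatly strengthen an acid's inhibition, or turn mild stimulation into inhibition. Wells without acid cannot reveal this. Her salt top-up also raises ionic strength, a possible cause, without equalizing it.

**Question 2. How should she set up the next plates?**

She should run every acid and the acid-free control at 0, 10, 50 and 100 mM phosphate, with three independent cultures and uninoculated blanks. Each complete medium is adjusted to pH 6, then checked after sterilization and gas equilibration and again after growth.

She calculates ionic strength as I = ½Σcz², where c is molar concentration and z is charge, including counterions and titrant. Dissociation follows base/acid = 10^(pH − pKa). Acetate or propionate adds about 0.10 M and succinate about 0.25 M. Separate sodium chloride wells matching these values replace the top-up. To investigate an interaction, she also tests the acid with sodium chloride replacing phosphate at equal ionic strength.

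**Question 3. How does she reach a defensible ranking?**

At a fixed time, she divides each blank-corrected density by that of the acid-free control with the same phosphate. Ratios that shift with phosphate suggest an interaction, which she tests by fitting density against acid, buffer and acid × buffer. Ionic strength needs a separate model because those factors largely determine it.

She chooses the weakest buffer holding pH within 0.2–0.3 units and checks that neighboring levels agree. If pH drifts, she first tries less sugar or earlier readings. If effects differ between levels, she reports each with its final pH, since drift could also explain them. Evidence for the interaction is narrow and its mechanism unsettled, so even 50 mM needs checking, as does another strain, pH or buffer such as MES.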